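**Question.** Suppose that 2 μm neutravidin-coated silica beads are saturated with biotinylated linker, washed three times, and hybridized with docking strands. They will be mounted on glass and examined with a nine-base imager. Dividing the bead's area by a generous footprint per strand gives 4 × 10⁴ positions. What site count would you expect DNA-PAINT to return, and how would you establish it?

**Model answer.** The estimate establishes only what would fit. Geometry cannot say whether successive components attach or stay exposed, so even cautious packing arguments can exaggerate what a probe finds. Steric hindrance is one untested possibility.

Here both docking strands and imagers must enter a saturated layer. I would suspect far fewer than 4 × 10⁴ sites, so a model using that figure would overpredict binding.

Similarly assembled 1 μm streptavidin beads can show only hundreds, a thousandth of nominal capacity. That factor cannot be assumed for another material. I would image entire beads with HILO and astigmatism, starting at 500 pM for 30 minutes and diluting if spots overlap. I would then count individual events and invert a kinetic simulation, reporting accessible sites at the assumed origami on-rate.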